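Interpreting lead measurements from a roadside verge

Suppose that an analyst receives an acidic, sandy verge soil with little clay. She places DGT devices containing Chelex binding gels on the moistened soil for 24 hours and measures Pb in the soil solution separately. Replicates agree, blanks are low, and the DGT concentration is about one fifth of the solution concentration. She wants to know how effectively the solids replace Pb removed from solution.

The usual ratio, R = cDGT/csolution, describes resupply as long as the device only removes metal. That condition can fail with TK100 resin, whose released protons apparently mobilize sorbed Pb and raise R severalfold, especially in weakly buffered soil. These devices contain Chelex, however, so that source of acid is absent and the ordinary interpretation holds. The analyst should report an R of about 0.2 without adjustment. Resupply is limited, meaning that the solids replace Pb too slowly to maintain its concentration at the device.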